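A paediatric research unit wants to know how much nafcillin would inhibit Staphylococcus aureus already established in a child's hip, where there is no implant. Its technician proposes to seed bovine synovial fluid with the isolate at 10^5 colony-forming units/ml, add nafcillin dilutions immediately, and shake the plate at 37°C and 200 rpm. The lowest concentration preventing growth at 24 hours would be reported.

**1. What does immediate dosing miss?**

It models prevention, because the drug arrives before the bacteria gather. Shaken in synovial fluid, S. aureus builds microscopic aggregates and then visible clumps within hours, and an infected joint can contain both. Inhibitory concentrations in bovine fluid typically climb severalfold when dosing waits six hours.

**2. How should the technician choose when to dose?**

Timings and drug responses vary between laboratories, so she should follow this isolate in her own fluid. She should look hourly and measure aggregates by confocal microscopy with SYTO 9 stain at 2, 6 and 9 hours and overnight. Six hours is a starting estimate for 5–30 µm aggregates, while nine for visible clumps is a looser one. If nothing aggregates, comparing fluid with broth is enough.

**3. Will one size answer the question?**

She must first dose intact cultures of both sizes at matched loads, counted from parallel wells dispersed by sonication and proteinase K. If inhibition and killing both agree, she can continue with one size for this isolate and nafcillin. If either differs, she reports each size separately.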